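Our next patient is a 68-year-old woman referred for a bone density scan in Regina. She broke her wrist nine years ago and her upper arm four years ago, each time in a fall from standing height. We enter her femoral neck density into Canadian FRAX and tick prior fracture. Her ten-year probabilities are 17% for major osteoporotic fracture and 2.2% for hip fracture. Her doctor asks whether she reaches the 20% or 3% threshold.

She reaches both once we correct those figures. That tick box ignores how many bones broke and which ones, so even with bone density, FRAX runs low for her. For fractures over two years old, having two or more means multiplying major fracture probability by 1.3 and hip probability by 1.7. She comes to about 22% and 3.7%, though the hip factor is less certain. Had she suffered just one clinical vertebral fracture, you would apply only the 1.3. Had it been one hip fracture, you would change nothing. Always adjust before you look at thresholds.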